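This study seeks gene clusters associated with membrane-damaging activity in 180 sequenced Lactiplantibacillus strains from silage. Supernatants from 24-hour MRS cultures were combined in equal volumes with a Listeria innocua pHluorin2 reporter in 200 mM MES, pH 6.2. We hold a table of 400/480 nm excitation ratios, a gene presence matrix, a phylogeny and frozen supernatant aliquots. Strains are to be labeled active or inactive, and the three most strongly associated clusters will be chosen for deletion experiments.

The association depends above all on correct labels, which the existing table cannot guarantee. Spent MRS from these organisms is typically acidic and high in lactate. Such material can suppress reporter fluorescence and abolish its two excitation peaks despite the buffer, making ratios misleading in either direction. True producers could be labeled inactive, and genes for strong acidification could emerge as candidates. Two wavelengths cannot establish whether the peaks survived, so phenotypes will be measured again.

1. We will thaw the aliquots and titrate each to pH 6.2 with NaOH.
2. Samples will be incubated 1:1 with buffered reporter for 30 minutes. Each plate will carry sterile MRS, a 10 µg/mL nisin control, and neutralized producer and non-producer supernatants.
3. Emission at 520 nm will be collected under 400, 440 and 480 nm excitation.
4. Curvature will be calculated for all wells as a = (F400 − 2×F440 + F480)/3200. A positive value indicates the expected trough and is required for either label.
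5. Wells with a ≤ 0 will have their pH checked and be reassayed. Unresolved strains will be coded as missing, never as inactive. Weak or marginal signals will be judged against control excitation scans.
6. Valid ratios, R = F400/F480, will be converted to percent intact as 100 × (R − Rnisin)/(RMRS − Rnisin). Strains at or below 50% will be labeled active once a fresh supernatant at pH 6.2 confirms the result.
7. Clusters will be tested against these labels with correction for relatedness and multiple testing, and then ranked for deletion.

The generality and mechanism of the spectral loss remain unsettled. We will assess it locally by comparing reporter spectra in raw and titrated control supernatants. An inactive label will refer only to this reporter, dose and growth condition, so such a strain may still carry a functional cluster.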